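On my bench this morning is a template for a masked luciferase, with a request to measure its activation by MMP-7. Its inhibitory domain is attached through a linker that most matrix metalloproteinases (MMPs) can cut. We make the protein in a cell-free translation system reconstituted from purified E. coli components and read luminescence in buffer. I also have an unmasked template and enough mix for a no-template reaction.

Could anything cut this early? In HEK-293T it could, since endogenous MMP-2, -11, -15, -16 and -17 can unmask nearly all of such a protein. There I would want the five-gene knockout, as marimastat protects only partly. My purified translation mix contains no MMPs, however, and the readout involves no cells.

I'll translate without inhibitor, incubate with and without MMP-7, subtract the blank, and compare both with equal amounts of unmasked luciferase. Labs disagree about how much hosts cleave, but my routine gel will confirm that this starting material is full length.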